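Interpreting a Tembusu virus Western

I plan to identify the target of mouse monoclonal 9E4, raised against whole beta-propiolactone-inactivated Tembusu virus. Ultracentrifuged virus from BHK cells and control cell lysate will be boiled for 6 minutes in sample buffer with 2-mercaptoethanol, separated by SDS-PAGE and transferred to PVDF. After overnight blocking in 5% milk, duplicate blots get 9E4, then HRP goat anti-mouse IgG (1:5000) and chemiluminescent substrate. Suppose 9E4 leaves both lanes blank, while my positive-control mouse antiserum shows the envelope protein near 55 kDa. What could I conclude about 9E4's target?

My positive control shows that envelope protein reached the membrane and that detection works. But does sample preparation affect both antibodies equally? The antiserum recognises many epitopes, and needs only a few to survive unfolding. 9E4 recognises one, and was raised against whole particles carrying largely folded protein.

Flavivirus envelope protein has six disulfide bonds, and many antibodies against it need the structure they maintain. Boiling in SDS with mercaptoethanol could therefore abolish 9E4 binding while leaving a strong antiserum band. With this immunogen, that is a likely outcome.

I also wonder whether 9E4 is inactive, too dilute or poorly recognised by the anti-IgG secondary. That seems less likely, and an ELISA on unheated virus with the same secondary would settle it.

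I could conclude only that 9E4 detects nothing under these reducing, denaturing conditions. I could neither identify its target nor exclude envelope protein, and my best guess would remain a conformational envelope epitope. I would repeat the blot with unreduced, unboiled samples beside reduced ones, looking for a virus-specific band that disappears on reduction. I would also stain cells expressing envelope, prM or both, since an epitope spanning subunits might not survive even a nonreducing gel.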